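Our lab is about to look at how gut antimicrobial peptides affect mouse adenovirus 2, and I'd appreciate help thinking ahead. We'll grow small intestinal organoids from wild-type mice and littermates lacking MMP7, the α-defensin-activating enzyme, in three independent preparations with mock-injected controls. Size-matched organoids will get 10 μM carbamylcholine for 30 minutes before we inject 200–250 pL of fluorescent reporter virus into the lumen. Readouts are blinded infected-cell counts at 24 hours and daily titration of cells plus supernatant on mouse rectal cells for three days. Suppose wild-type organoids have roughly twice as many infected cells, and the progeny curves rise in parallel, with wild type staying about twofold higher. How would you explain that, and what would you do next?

Carbamylcholine releases Paneth cell granules into the lumen, so the virus meets mature α-defensins in wild-type organoids and unprocessed precursors in knockouts. Twice as many infected cells, followed by a constant twofold difference in progeny, suggests more initial infections with similar yield per cell. A continuing advantage in replication or spread would make the curves diverge. Later rounds may largely escape luminal defensins.

One alternative is that losing MMP7 makes the epithelium less permissive independently of defensins. This would have to halve initial infection while leaving subsequent growth intact. In uninjured small intestinal epithelium, MMP7 is concentrated in Paneth cells, so most target cells lose an enzyme they scarcely express. The parallel curves also argue against a general replication defect. An effect through another luminal MMP7 substrate remains possible, but is less likely than one through its established, abundant substrates.

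The best reading is therefore that mature α-defensins enhance initial infection by mouse adenovirus 2, probably at attachment or entry. Cationic peptides can promote virus binding to cells, and an enteric virus may plausibly exploit peptides that neutralise its relatives.

The next experiment is to inject knockout organoids with virus plus a mature mouse α-defensin, such as cryptdin-2, across a dose range, using its precursor as a control. Only the mature peptide should restore infection towards wild-type levels. Infecting dissociated, washed organoids should largely erase the genotype difference, and cold-binding and internalisation assays with or without peptide can then locate the enhanced step.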